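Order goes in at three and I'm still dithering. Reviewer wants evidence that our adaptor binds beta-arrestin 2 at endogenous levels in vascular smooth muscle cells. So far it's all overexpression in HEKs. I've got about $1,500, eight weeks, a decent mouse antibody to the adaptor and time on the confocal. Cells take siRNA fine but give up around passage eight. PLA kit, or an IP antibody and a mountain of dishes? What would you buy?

I'd buy the PLA kit, plus a rabbit beta-arrestin 2 antibody and siRNAs. PLA needs few cells, and fixation catches transient arrestin complexes that often fall apart during an IP.

For the order, get the following, checking the total because it will be tight:

1. Choose a mouse/rabbit starter kit containing both probes, detection reagents and wash buffers. This will take most of the money.
2. Pick an antibody with immunofluorescence data and preferably knockout validation. Many also recognise beta-arrestin 1, which is your main risk.
3. Add siRNAs against both partners and a non-targeting control, unless you have them.

Spend the first two weeks titrating both antibodies by ordinary immunofluorescence and confirming that staining drops 48 to 72 hours after knockdown. Start with 4% paraformaldehyde for 10 to 15 minutes and 0.1% Triton for 10. Your transfected HEKs make a handy positive control. Expand and freeze early-passage smooth muscle cells now.

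Then run three independent experiments, including each knockdown, control siRNA and each primary alone. If a receptor drives the interaction, compare unstimulated cells with about 2, 5 and 15 minutes of agonist in the pilot and keep the best time. Count dots per cell blind, from z-stacks of 30 to 50 cells per condition, and do the statistics on experiment means. Small wells stretch the kit, but never let them dry, as background soars.

PLA shows proximity within roughly 40 nm, so describe it as endogenous association that supports your HEK binding data.

I'd choose the IP instead if the reviewer explicitly asked for one, or if your adaptor antibody is known to fail in fixed cells. In that case, try pulling down with that antibody from 1 to 2 mg of lysate, after crosslinking cells with 1 mM DSP for 30 minutes, and blot with the rabbit antibody. Choosing one that also works on westerns today keeps that fallback open.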